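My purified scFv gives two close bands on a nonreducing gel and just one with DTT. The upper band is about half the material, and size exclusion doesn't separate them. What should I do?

Most likely half your scFv lacks one or both internal disulfides and needs oxidizing. Disulfides keep the chain compact in SDS, so the oxidized form runs faster, while both folded forms look alike on size exclusion.

First, add 20 mM N-ethylmaleimide before SDS and heating, and rerun the gel well away from DTT lanes. If only the lower band remains, the doublet arose during sample preparation and your protein is fine. If it persists, confirm free thiols with Ellman's assay in 6 M guanidine.

These cysteines are buried, so adding oxidant alone to folded protein usually does little. Unfold a small portion in 6 M guanidine with 10 mM DTT, desalt into guanidine alone, then dilute to about 0.05 mg/mL in 0.1 M Tris pH 8.5, 0.5 M arginine, 1 mM EDTA, 2 mM reduced and 1 mM oxidized glutathione. Leave it cold for one to two days, dialyse and repeat size exclusion. Expect some losses, and check for a single lower band and good binding.

If refolding goes badly, try a folded, EDTA-free aliquot with 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight, cold or at room temperature. Copper catalysis can close buried pairs but may damage an scFv, so add EDTA, repeat size exclusion and check the gel, intact mass and binding. Otherwise, remake it by slow periplasmic expression at 20 to 25 °C, in SHuffle cells or, most reliably, by mammalian secretion. If you only need a little quickly, try heating aliquots for ten minutes at 45 to 60 °C and spinning, since the less stable reduced form may precipitate first.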